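How can an assumption about colour change a count? Plant biologists estimate how many viral genomes start replicating in a cell from how often red and green reporters appear together. Assume equal shares when one colour is really rarer, and the shortage of two-colour cells gets read as fewer founders. Whatever a model isn't allowed to adjust, it pays for elsewhere.

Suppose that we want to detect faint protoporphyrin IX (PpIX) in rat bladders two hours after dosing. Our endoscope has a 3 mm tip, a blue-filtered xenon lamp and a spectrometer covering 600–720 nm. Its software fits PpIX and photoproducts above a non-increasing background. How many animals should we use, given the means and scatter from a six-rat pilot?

Before counting rats, look at that background. Like the equal shares, it is imposed, and PpIX, like the founder number, is left to compensate. In surgical microscopes, white light leaking through the filter can outweigh autofluorescence and make the background rise. Forbidding this widens uncertainties and probably lowers weak PpIX estimates. If our endoscope leaks too, the pilot could have us ordering too many animals.

So inspect PpIX-free spectra, including glints, for upward slopes. Fit the pilot with a straight background whose slope takes either sign, keeping the fluorophore amplitudes nonnegative. Count a pixel as detected when its amplitude exceeds its own 99.99% confidence half-width. Add known PpIX signals to the blanks to check recovery, and then calculate group size from the refitted pilot.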